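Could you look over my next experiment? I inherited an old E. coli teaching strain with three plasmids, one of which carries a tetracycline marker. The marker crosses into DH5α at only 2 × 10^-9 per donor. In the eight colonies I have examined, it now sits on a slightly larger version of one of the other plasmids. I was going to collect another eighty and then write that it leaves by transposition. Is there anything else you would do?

I would change where those eighty come from. Transposition looks plausible for your eight, but with events this rare, a different recipient might yield mainly fusions or the original plasmid. That can happen even with HB101, although it lacks RecA just as DH5α does. No amount of picking from DH5α would tell you so.

Start four separate donor cultures and mate a portion of each with DH5α, HB101 and a B strain, all counterselectable and tetracycline sensitive. Take about 27 colonies per strain, covering every mating. Run PCR for the marker and all replicons, then digest representatives beside donor DNA. Write up each recipient individually, and try one more if the patterns diverge. Experience elsewhere is mixed, so treat this as a check that may come back clean.

Afterward, transform each distinct product into the same empty host and mate it into one fixed recipient, plus the strain where you found it. If your enlarged plasmid now moves orders of magnitude more often, the hop was probably the bottleneck. Finish by testing the original marker plasmid by itself, with its apparent carrier, and with a transfer-defective carrier, noting the lowest frequency you could detect.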